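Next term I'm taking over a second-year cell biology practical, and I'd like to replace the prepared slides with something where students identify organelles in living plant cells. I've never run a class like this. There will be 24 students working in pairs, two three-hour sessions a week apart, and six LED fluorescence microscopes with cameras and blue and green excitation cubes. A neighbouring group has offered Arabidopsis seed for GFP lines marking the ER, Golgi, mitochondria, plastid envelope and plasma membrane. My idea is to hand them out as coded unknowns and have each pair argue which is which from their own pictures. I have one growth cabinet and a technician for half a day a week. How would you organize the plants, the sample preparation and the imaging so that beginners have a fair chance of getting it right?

I'd use whole seedlings, teach recognition in week one, and keep the unknowns for week two. Give each pair three codes, with all five lines covered across the class. Ask for the seed now, check whether it needs bulking or segregates, confirm your GM containment and disposal arrangements, and rehearse on the teaching microscopes.

Have the technician sow sterilized seed on half-strength MS with 1% agar, chill it for two to three days, and grow the plates vertically at 22°C with 16 hours of light. Sow two batches a week apart, each with about 40 seedlings per line plus wild type, for use at five to seven days old. A cabinet timer won't replace the move from the fridge, so plan to do that yourself.

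Students should lift seedlings under the cotyledons and mount them in water, with tape spacers supporting the coverslip. Start with root epidermis and root hairs, which are thin and lack chlorophyll, then try the hypocotyl for plastids. Crushing and drying are the usual failures, so keep spare mounts ready.

With two pairs per microscope, alternate 20-minute turns between imaging and mounting. Find cells in brightfield, then use the blue cube at 40x, or 60x to 100x oil if available. Post tested exposures for each code, and have everyone photograph wild type first. The green cube won't show GFP but helps reveal autofluorescence. Require a scale bar, two focal planes and a 30-second movie per unknown.

Provide a key: ER forms a network and surrounds the nucleus, plasma membrane gives a smooth outline, and plastid envelopes form rings, sometimes with tubules. Chloroplasts may show a green rim without any GFP, so have students compare rings with wild-type hypocotyl at the same exposure. Golgi and mitochondria are the difficult pair, since both are moving dots, although mitochondria are more often elongated. A mitochondrial stain such as TMRM, at roughly 100 nM for 15 minutes, makes a good tiebreaker with your green cube. Mark the reasoning above the identification, and keep your rehearsal images for anyone whose samples fail.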